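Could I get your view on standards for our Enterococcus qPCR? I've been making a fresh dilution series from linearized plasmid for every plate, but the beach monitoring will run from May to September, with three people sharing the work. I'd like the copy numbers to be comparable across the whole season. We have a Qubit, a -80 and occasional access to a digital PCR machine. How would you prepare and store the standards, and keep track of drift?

I'd make one large batch before May, assign its concentration by digital PCR, and freeze it as single-use aliquots. That removes much of the variation from repeated quantification and from three people making their own dilutions.

Check that the plasmid is fully linearized, purify it, and use the Qubit to estimate copies. Dilute in low-EDTA TE (10 mM Tris, 0.1 mM EDTA, pH 8) with about 10 ng/µL carrier, such as tRNA, in low-binding tubes to limit adsorption. Add carrier only after the Qubit reading. Make six tenfold levels, from a million down to 10 copies per reaction, using transfers of at least 50 µL.

Dispense one plate's worth per tube and store complete sets at -80 °C, allowing 50% spare. Do this away from sample preparation and PCR setup. Run digital PCR in triplicate on a thawed mid-range aliquot with your Enterococcus assay, and use that value for the series. If freezer space is tight, aliquot one concentrated standard and dilute it on the day. If the digital machine is unavailable, Qubit values still give comparability within the batch.

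Run the curve in triplicate on every plate, with no-template controls and an independently prepared, aliquoted Enterococcus genomic DNA control. Keep the threshold and analysis settings fixed. Use five to ten initial runs across all three operators to set baselines, aiming for 90-110% efficiency and R² of at least 0.98. Chart slope, mid-standard Cq and control copy number, investigating any result beyond three standard deviations or two consecutive results beyond two.

If standards and control shift together, suspect reagents or the instrument. If only the standards run later, suspect their storage, and recheck by digital PCR, which is also worth doing in July and September. Buy one master mix and probe lot if you can, or overlap old and new lots. Finally, include a frozen aliquot of cells in each extraction batch, since plasmid standards cannot reveal drifting recovery.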